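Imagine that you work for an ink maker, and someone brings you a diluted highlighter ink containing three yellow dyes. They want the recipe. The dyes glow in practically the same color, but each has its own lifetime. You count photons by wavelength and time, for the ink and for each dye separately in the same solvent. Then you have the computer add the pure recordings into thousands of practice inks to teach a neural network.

Your instinct is to normalize each recording as a whole. But then the network can learn little spectral quirks that real ink may not share. It can ace every practice ink and still get your recipe badly wrong. Instead, take each finished sum, throw out the wavelengths too faint to give a reliable decay, and divide every other decay by its own peak. Do likewise for the ink, keeping the same wavelengths. Now the lifetimes carry the answer. This hasn't been widely tested, so try both ways on inks you have mixed yourself.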